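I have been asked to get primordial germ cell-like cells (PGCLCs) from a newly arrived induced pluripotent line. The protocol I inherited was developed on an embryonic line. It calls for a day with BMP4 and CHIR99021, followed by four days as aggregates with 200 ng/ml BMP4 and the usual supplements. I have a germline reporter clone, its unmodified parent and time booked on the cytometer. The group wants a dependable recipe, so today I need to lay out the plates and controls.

My instinct is to label a row without BMP4 as negative. But those cells will already have had BMP4 and a WNT agonist. In some lines, more BMP4 after that suppresses PGCLC formation, so this row could be my best. If I drew my gate above it, I would define my product as background.

I will therefore gate on undifferentiated cells and reporter-free aggregates. Keeping preinduction fixed, I will compare 0, 10, 50 and 200 ng/ml aggregate BMP4, with equal replication throughout. The curve may fall from the very start.

On day 4, I need both the positive fraction and the yield, which is that fraction multiplied by live cells per aggregate. I will sort the best condition and check for SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2. If everything is poor, I will remove additives singly before raising anything.

Should zero win, preinduction may have supplied enough BMP, but I cannot call BMP dispensable. Evidence for this suppression is thin, so I will repeat the titration independently and for every clone.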